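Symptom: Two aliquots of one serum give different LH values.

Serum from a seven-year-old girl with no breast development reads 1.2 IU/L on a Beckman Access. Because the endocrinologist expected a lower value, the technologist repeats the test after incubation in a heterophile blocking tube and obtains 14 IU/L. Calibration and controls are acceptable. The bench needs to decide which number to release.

Do not release 14 IU/L as corrected LH. Blocking tubes leave most Access LH results nearly unchanged but falsely lift a sizable minority 2- to 40-fold, probably through the assay's anti-mouse antibodies, although this is unproven.

Send both aliquots for testing on a Roche Cobas, and calculate treated/untreated for each instrument. If Roche stays steady, attribute the jump to the tube. Then judge the original 1.2 IU/L against untreated Roche serum, allowing for the usual platform bias, because the rise neither confirms nor excludes interference in that first result.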